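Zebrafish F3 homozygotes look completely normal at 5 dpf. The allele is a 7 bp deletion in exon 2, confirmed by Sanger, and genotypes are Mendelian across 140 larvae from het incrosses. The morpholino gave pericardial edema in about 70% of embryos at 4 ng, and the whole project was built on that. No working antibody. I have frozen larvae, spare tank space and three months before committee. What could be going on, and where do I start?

The likeliest explanation is that the edema was a morpholino artifact, since it is a very common nonspecific effect. Start by injecting 4 ng into a het incross, scoring blind, and genotyping afterward. Aim for about 100 embryos, plus uninjected and control morpholino siblings, and add 1 and 2 ng groups. Check first that your deletion leaves the binding site intact.

These are the possibilities, in the order I'd consider them:

- The morpholino acts off target. If true nulls still develop edema, it cannot be acting through your gene. Protected mutants alongside affected siblings would instead support specificity and compensation.
- The allele isn't null. Exon skipping, cryptic splicing or a downstream start can bypass a frameshift, and would also leave mutants sensitive to the morpholino. Run RT-PCR across exon 2 on genotyped frozen larvae, sequence every product, and look for downstream starts that preserve key domains.
- Related genes compensate. Decay of the mutant transcript can trigger this, so use the same cDNA for qPCR of your gene and its closest paralogs. Reduced transcript with raised paralogs is suggestive.
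- Maternal product covers early development. This matters mainly if your morpholino blocks translation. Check early expression data, and test embryos from homozygous mothers.

Do the injections and RNA work over the next two weeks. Also start raising larvae now and fin-clip any adult incross offspring, because a new generation takes about three months and an existing homozygous female would save that wait.

In parallel, order three or four guides against essential domains for an independent F0 test, and a pair to delete the promoter or whole locus. An allele with no transcript avoids decay-triggered compensation, though expect only founders by committee.

Even if the morpholino fails, you can bring them a clear verdict, a characterized allele and a closer look at the tissues that express the gene.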